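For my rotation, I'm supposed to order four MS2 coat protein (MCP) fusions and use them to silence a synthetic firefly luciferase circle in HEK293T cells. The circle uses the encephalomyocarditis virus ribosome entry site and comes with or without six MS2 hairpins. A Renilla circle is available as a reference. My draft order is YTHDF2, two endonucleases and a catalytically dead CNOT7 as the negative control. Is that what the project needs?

Two things need changing. First, I have been listing only proteins that seem able to attack an RNA without ends. That misses active CNOT7 and DCP1A, which each take away over 90% of this kind of circle's output when tethered in human cell culture. They will replace my endonucleases.

Second, my negative control is a repressor. CNOT7 D40A still lowers output, so normalizing to it would make the real candidates look weaker. Flag-MCP takes its place.

YTHDF2 can stay. It removes roughly 40% of output from plasmid-derived circles, but that is a different format, so I need the same plate to rank them.

I'll transfect fusion mRNA, target and reference at 6:1:1, using both versions of the target. After 48 hours, I'll divide each firefly/Renilla ratio by its Flag-MCP mean. Falling raw hairpin-free counts would call for a lower dose and a toxicity check.

My order will be CNOT7, DCP1A, YTHDF2 and Flag, and I'll keep whichever represses most in a hairpin-dependent way.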